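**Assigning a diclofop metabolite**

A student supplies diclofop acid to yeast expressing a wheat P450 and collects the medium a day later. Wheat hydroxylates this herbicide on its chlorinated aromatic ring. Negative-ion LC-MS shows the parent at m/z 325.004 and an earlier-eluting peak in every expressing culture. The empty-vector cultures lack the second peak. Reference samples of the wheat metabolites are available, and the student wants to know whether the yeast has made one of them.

Most analysts would first add 15.995 Da to the parent and check the new peak against that mass, and here they would be right. Extract m/z 340.999, verify the isotope pattern for two chlorines, and compare retention time and fragmentation with the references. Use a gradient that separates the positional isomers, since mass alone cannot distinguish them.

The search needs widening when hydroxylation produces a primary alcohol, as it does at an aryl methyl group. Over a day, live yeast cultures may drain that alcohol into a carboxylic acid, which their reductases do not recover. This is why CYP81 cultures given pinoxaden should be searched for the acid first. Ring hydroxylation of diclofop yields a phenol, for which that pathway is closed, so the plant metabolite remains the correct target.

An enzyme giving no product would need testing in both cells and microsomes before being called inactive, because either assay can fail. This enzyme has given a product. If it matches a reference, the student can report ring hydroxylation.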